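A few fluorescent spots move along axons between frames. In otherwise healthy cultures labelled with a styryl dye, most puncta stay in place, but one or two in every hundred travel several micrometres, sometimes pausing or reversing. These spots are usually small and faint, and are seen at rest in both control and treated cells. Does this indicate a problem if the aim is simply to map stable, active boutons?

No, this is normal. Small, faint, mobile puncta are most likely packets of recycling vesicles or endosomes being carried along the axon, and pausing and reversing are typical of that transport. Vesicles are routinely shared between neighbouring boutons, so one or two moving spots per hundred, in both control and treated cells, is no reason to change your protocol.

For mapping, take five to ten baseline frames over a minute or two, register them to correct any drift, and find puncta on the median image, which suppresses anything just passing through. Keep spots that remain within about one bouton diameter of their starting position, roughly 1 µm. Position is a better filter than brightness, because a strict intensity threshold would also discard small, genuine boutons.

To confirm that the stationary spots are active, finish with a destaining stimulus, such as 900 pulses at 10 Hz or a minute or two of high potassium. Subtract the final image from the loaded one and keep the puncta that lose clearly more signal than they do over an equal period at rest. A packet that moves away can mimic destaining, so check that the loss is timed to the stimulus, and drop any region that a moving spot crosses. Apply the same rules to both groups and carry on.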